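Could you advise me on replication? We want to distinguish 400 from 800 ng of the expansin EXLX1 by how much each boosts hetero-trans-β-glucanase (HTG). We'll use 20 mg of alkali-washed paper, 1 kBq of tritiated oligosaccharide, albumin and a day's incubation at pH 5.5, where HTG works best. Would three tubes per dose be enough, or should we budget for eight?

Before counting tubes, notice that your conditions were tuned for the detecting enzyme, whereas your signal is the increase that something else causes. Tuning one doesn't necessarily enlarge the other, and replication is poor compensation for a tiny difference. Even eight tubes could leave you concluding that expansin dose doesn't matter.

At pH 5.5, EXLX1's stimulation of HTG is insignificant. It is largest at 4.5 and intermediate at 6 and 6.8, a pattern that nobody has explained.

Spend your first tubes on fresh expansin versus buffer, in triplicate at those four values. Subtract inactive-HTG blanks and adopt the pH with the highest reproducible ratio and counts well clear of background, most likely 4.5. Keep albumin at 0.33 mg/ml so that extra protein alone can't pass for a dose response. Then run both doses in triplicate there, and let their separation and scatter set your final number.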